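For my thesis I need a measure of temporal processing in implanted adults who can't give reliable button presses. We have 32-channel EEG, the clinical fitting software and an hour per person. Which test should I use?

I'd use the electrically evoked acoustic change complex to a silent gap. It needs no response, gives a threshold in milliseconds, and is easier to separate from implant artifact than a steady-state response.

1. Use the fitting software to make a program with noise reduction and adaptive features off, and deliver sound by direct input at a comfortable level.
2. Play 1.2 seconds of noise with a central gap of 0, 5, 10, 20, 40 or 80 ms, leaving a second between sounds.
3. Collect 150 trials each in random order during a silent film. That takes about 33 minutes, leaving time for capping.
4. Filter at 1 to 30 Hz, remove blinks and implant artifact with ICA, and measure N1-P2 around FCz.
5. Take threshold as the shortest gap that differs reliably from no gap.

Check onset responses early, since without them an absent gap response means little. Pilot on a few users who can give behavioural thresholds.

This measures listener and processor together. For single contacts, use direct stimulation through a research interface. If your question concerns the nerve, or someone can't sit still, ECAP recovery functions take minutes in the clinical software, though they say less about perception.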